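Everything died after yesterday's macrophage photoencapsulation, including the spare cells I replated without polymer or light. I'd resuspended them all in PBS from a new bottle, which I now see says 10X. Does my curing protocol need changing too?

No, leave the curing protocol alone for now. Undiluted 10X PBS has roughly ten times physiological osmolarity and readily kills cells, which explains why the spares died without seeing polymer or light. Yesterday's run therefore tells you nothing about the cure.

Repeat with fresh cells and 1X PBS, either bought ready to use or made from one part concentrate and nine parts sterile culture-grade water, checking that the pH is about 7.2 to 7.4. Remake any polymer, initiator or peptide solutions prepared from that bottle, since they would carry the salt into your next attempt. Mark the bottle clearly and shelve it away from the working buffers.

Keep the repeat small, include the same replated control, and check viability at about 2 and 24 hours. If both look healthy, carry on. If both die again, look for a leftover 10X solution or a rough harvest. Only if the replated cells thrive while the encapsulated ones die would I try a shorter exposure or less initiator.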